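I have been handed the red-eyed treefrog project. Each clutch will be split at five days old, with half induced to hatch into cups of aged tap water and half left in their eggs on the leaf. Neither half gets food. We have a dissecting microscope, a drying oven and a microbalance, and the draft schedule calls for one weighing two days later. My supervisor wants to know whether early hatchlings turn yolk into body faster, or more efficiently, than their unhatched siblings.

My first thought was to compare final weights, but that assumes both halves live on yolk alone. Does withholding food guarantee that? Even a clean-looking cup holds microbes, biofilm and debris. Larvae in water can have full guts and pass feces within two days, while siblings out of water are still packed with yolk. Faster yolk use could happen alongside this, and a balance cannot separate the two. Above all, then, I need to look inside both groups.

I will sample each clutch at the split, then take both halves at matched ages, perhaps every twelve hours. A single late sample could miss the whole yolk-only period.

Before drying anything, I will photograph every larva from below under the microscope, opening opaque bellies after euthanasia. Yolk, foreign gut contents and feces each get their own score, with the unhatched siblings as my reference.

Those scores will tell me when swallowing starts, and only earlier samples can support claims about yolk conversion. If that window is too short, I can try rinsed hatchlings, filtered water and frequent fresh cups, then inspect again.

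For each clutch and treatment, I will divide dry tissue gained by dry yolk lost. Gut contents belong in neither number, so I must be careful where yolk lies within the coils. Cleaning out a late larva will not rescue it, because digested food may already be tissue. If ingestion supplies a fraction f of the gain, I inflate efficiency by 1/(1 − f), so a fifth makes it 25% too high.

Finally, I will check whether any size advantage precedes the foreign material. If it only follows, or I cannot read the guts, I will report greater growth in water, with yolk use and incidental feeding both possible. The evidence for such feeding is qualitative and from one species, so my photographs must show whether it happens here.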